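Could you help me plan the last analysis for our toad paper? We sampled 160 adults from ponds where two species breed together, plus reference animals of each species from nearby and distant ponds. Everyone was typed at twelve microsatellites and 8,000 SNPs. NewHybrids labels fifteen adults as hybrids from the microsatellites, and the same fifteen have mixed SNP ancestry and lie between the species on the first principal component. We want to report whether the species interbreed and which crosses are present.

Go ahead and assign the fifteen toads to hybrid classes, and report that the species interbreed.

A minority of hybrid calls deserves suspicion when it rests on a dozen microsatellites alone. Repeated mutation can give separate species alleles of equal length, and with so few loci NewHybrids can mistake something like a tenth of pure animals for hybrids. Your fifteen, however, are also intermediate across 8,000 SNPs. Chance matches in repeat length cannot produce that, so you need no further work to establish that they exist.

Choose a few hundred unlinked SNPs that differ strongly between the references. Run NewHybrids with the usual six classes: two parentals, F1, F2 and two backcrosses. Check that independent chains agree, and report each toad's posterior probabilities along with your cutoff.

Then plot ancestry against heterozygosity at diagnostic sites. F1s should have half their ancestry from each species and be heterozygous almost throughout. F2s and first backcrosses should be about half heterozygous, with backcross ancestry near one quarter or three quarters. Tabulate the classes by pond.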